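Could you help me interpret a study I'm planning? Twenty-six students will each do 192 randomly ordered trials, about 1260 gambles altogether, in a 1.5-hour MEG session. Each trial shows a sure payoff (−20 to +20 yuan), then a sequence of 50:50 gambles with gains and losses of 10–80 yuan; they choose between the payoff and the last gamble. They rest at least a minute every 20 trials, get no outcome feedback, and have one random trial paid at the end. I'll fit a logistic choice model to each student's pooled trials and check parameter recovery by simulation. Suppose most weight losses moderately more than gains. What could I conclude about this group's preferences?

The central comparison is between each student's sensitivity to losses and to gains, so a misleading result needs something that affects the two unequally. Time on task is one candidate, since late choices may be more tired or more practised than early ones. However, gains and losses appear together in each gamble, span the same range and are randomly distributed through the session. Fatigue would mainly make choices noisier, shrinking both weights and largely cancelling in their ratio. Parameter recovery would not test this, because simulated participants normally have fixed preferences.

A real drift in the weight given to losses would not cancel, but pooling would then give approximately its session average. To manufacture the result, students who began neutral would have to develop a substantial asymmetry, mostly in the same direction. With regular rests, no outcome feedback and no accumulating winnings, little pushes them that way. Modest drift is plausible, but drift large enough to reverse the conclusion is unlikely.

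The gamble also differs from the sure payoff in being uncertain, so a general dislike of gambling could be absorbed into the loss weight. Here gains, losses and the sure amount all vary, which allows a model with an intercept to separate a constant preference for certainty from sensitivity to each extra yuan lost. The fit rests on at most 192 choices per student, since the other gambles elicit no response, but that is ordinarily enough for a model this small, and the recovery simulation checks it directly.

The supported conclusion is that most of these students are moderately loss averse for 50:50 gambles with stakes of 10–80 yuan, with the ratio of loss weight to gain weight measuring how much. Pooling is reasonable, and the estimates describe their average preferences during this task, without implying identical values for larger stakes or other populations.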